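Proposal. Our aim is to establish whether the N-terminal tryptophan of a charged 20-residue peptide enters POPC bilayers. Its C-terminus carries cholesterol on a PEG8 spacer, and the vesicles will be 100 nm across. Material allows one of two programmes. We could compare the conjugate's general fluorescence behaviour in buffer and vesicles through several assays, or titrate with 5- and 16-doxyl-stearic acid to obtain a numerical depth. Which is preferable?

Review. The numerical option rests on equating a label's place along a chain with its place in space. Chains in a fluid fold and turn, so the two can differ greatly, and a reproducible number can describe a location that the target never occupies.

Here the doubtful label is 16-doxyl, which probably spends some of its time among the headgroups. In PEG-linked conjugates of this kind, it can quench a tryptophan that is exposed to water, even when 5-doxyl has no effect. That pattern provides no depth. You would either claim insertion, erring inward by 1–2 nm, or spend your material and be left with only a working model.

I recommend the first programme, made specific as follows. Titrate acrylamide with and without vesicles, exciting at 290 nm, and look for the steep fall in the Stern–Volmer constant that burial should cause. Include the untagged peptide, because a drop of about 30% can occur without binding. Compare emission spectra for a blue shift and increased brightness. Reserve enough conjugate for an independent di-8-ANEPPS binding titration, reading the 455/525 nm excitation ratio at 670 nm emission. Report insertion only if protection and spectra both support it. If the conjugate binds and remains accessible, report the cholesterol as embedded and the tryptophan as lying at the surface.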